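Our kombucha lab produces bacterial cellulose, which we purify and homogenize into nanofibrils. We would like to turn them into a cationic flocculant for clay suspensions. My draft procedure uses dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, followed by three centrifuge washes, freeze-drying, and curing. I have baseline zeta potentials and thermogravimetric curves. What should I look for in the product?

Look for charge that survives washing, and move the reaction to pH 8 to obtain it. Acid at pH 4 keeps silanols from condensing quickly, so your three washes would probably discard the reagent before heat could fix it.

Disperse 33 g of 3 wt% fibril suspension in 133 mL methanol for half an hour. In another flask, hydrolyze 83 mL of 42 wt% methanolic silane in 333 mL water for two hours at pH 8. Mix the two, readjust the pH, and allow a full day of stirring at room temperature. Only then wash with water, freeze-dry, and cure for one to three hours, starting at 110 °C.

After an ethanol rinse, the zeta potential should be positive. Thermogravimetry should show extra losses near 230 and 470 °C, whereas a lone cellulose step near 350 °C indicates failure.

Support for these conditions comes from only one fibril type, so confirm them against your untreated bacterial cellulose. Expect some aggregates and poor redispersion, and examine the material by electron microscopy before testing it on clay.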